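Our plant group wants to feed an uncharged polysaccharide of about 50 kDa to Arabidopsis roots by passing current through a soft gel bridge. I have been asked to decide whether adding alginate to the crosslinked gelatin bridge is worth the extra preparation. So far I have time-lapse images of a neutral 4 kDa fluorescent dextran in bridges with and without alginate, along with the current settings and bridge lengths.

The essential step is to send a cargo-sized tracer through both bridges, as part of a series of 4, 10 and 50 kDa. I can't assume that soft gels let everything ride with the water. Even 2% gelatin can roughly halve mobility as dextrans go from a few kDa to several tens, and an anionic additive can turn that decline into a gain of about half. My small probe could understate the benefit around threefold.

Those estimates apply to polyacrylate, rest on little evidence, and aren't consistently seen across labs. Alginate needs its own test.

I'll cast at least three bridges of each kind in root medium and get each field from E = IR/L, using current, measured resistance and length. Equal periods of front tracking with and without current give μ = (v_on − v_off)/E. Next I'll compare μ_50/μ_4 between the recipes. Unless they agree within error, only the 50 kDa comparison will guide our choice. If the big tracer proves fastest, I'll check its charge, remembering that the lead may be real.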